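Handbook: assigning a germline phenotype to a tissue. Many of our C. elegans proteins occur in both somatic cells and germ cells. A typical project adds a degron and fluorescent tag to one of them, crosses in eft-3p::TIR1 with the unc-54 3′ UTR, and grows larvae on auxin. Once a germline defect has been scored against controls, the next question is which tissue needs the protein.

Although designed for the soma, this driver can strongly deplete targets in germ cells, probably through weak TIR1 expression there. Germline loss could then explain the entire defect, and scoring controls without auxin or TIR1 will not reveal that. The evidence rests on one target under prolonged treatment, and other labs' results are mixed, so test your own protein.

1. Image the target in germ cells for every driver, at your experimental dose, duration and stage. This is the most important step. Use an independent germline marker to find the gonad's middle plane, since the target may be gone, and average about three distal regions.

2. Calculate the fraction remaining as (test − background)/(reference − background). Take background from animals with driver and marker but no tagged target, so autofluorescence is not counted as protein. Use tagged animals without TIR1 as the reference.

3. Measure every driver without auxin too. Both eft-3p::TIR1 and sun-1p::TIR1 can cause partial degradation unaided, so untreated siblings may already be depleted.

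4. Deplete only in the germ line with sun-1p::TIR1. Reproducing the defect shows a germline role. No defect, despite depletion at least as deep as with eft-3p, shows that germline loss alone is insufficient.

5. Deplete in single somatic tissues, using ges-1p for intestine or lim-7p for sheath, to locate the requirement. Confirm that germline protein survives, and remember that these drivers may reach other somatic cells.

6. Compare germline-restricted with whole-animal RNAi, which provides a check independent of TIR1.

7. Claim non-autonomous action when somatic depletion causes the defect with germline protein measurably preserved. An eft-3p result qualifies if sparing is demonstrated. Otherwise, report that depletion causes the defect and the site is unresolved. Germline expression or nuclear localization alone does not prove germline function.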